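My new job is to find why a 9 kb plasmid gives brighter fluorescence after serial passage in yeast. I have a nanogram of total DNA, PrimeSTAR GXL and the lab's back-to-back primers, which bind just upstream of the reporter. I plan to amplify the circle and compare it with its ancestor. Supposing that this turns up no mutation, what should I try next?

I would be searching a region that includes my own priming sites. Amplification rewrites such sites to match the oligos, so differences there vanish. Mine cover about 50 bases where a change could well affect expression, and I could wrongly turn to the host genome.

So I would next try facing primers, with 5′ ends about 130 bp apart. My instinct says that the short product would consume everything. Yet with GXL, on circles this size, the full circle plus overlap also appears, only a little less efficiently than with outward primers. No one knows why. I'll run 30 cycles with two-minute extensions, cut out the long band and sequence it. It contains each new primer site internally too, so after trimming the oligos I should be able to search every base.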